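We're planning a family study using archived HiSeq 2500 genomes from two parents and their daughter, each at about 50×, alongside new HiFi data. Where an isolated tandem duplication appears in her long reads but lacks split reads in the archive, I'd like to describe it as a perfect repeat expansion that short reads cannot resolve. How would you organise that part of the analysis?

I would test that description first, because uninformative junctions account for only about one unsupported duplication in six. In human HiSeq 2500 data, most have a recognisable junction, typically with very few accurate reads over it.

Take a few dozen of the daughter's unsupported duplications and some supported ones. Assemble the HiFi reads carrying each with SPOA, keeping 2 kb on either side. Confirm the variant's size and require at least three spanning reads with under 0.1% error and no indel over 10 bp, since mistakes in the allele would be blamed on your archive.

Next, cut out every junction-crossing window of your HiSeq read length. Align each to the reference with and without the duplication, and record the fraction favouring it. Separately, map her archived reads to the allele with BWA-MEM and tally perfect junction crossings.

With a fraction of at least 0.5 and few perfect reads, recheck the assembly, then look for noisy, missing or misplaced reads. If both numbers are high, inspect your software thresholds. Reserve "unresolvable at this read length" for fractions below 0.3.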